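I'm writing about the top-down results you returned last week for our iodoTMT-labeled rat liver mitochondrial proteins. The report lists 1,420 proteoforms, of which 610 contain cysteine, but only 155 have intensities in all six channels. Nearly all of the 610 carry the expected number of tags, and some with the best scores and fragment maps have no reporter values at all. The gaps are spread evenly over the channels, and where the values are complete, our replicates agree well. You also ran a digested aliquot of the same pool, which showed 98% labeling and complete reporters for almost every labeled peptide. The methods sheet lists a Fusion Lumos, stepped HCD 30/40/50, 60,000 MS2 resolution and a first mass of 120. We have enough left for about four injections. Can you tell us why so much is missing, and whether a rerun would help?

The most likely cause is that our collision energies were too low to release enough reporter ions from intact proteins, and yes, a rerun with a changed method should help. Stepped HCD at 30/40/50 breaks the backbone well, but intact proteins often need considerably more energy to give strong reporters. That is how an excellent fragment map can come with no quantification. Peptides release reporters readily at these energies, so the digest was unaffected.

Your samples look sound. The tag counts and digest show that labeling worked, the evenly spread gaps argue against a bad channel, and the resolution and first mass were appropriate. Low ion numbers may contribute, particularly for larger proteoforms with only one cysteine. A reporter extraction problem is less likely, but we should first inspect the raw spectra of a few high-scoring matches with missing values. If peaks are present at m/z 126–131, reprocessing could recover them without using any sample.

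Otherwise, I'd use the first injection to compare HCD at 50, 65, 80 and 95% on the same precursors. If reporters strengthen with energy, that confirms the diagnosis. If only abundant precursors give complete sets at any energy, we need longer ion accumulation.

The second and third injections would take two scans per precursor. One would measure reporters at the best energy, probably near 80%, over a short low-mass range with up to about 250–500 ms of injection time. The other would use CID at about 25% or gentle HCD for identification. I'd hold the fourth for a targeted run on important proteoforms still missing, so please send us your priorities and keep the remainder at −80 °C.

The extra scans may cost nearly a third of the identifications, and perhaps only 60% of the tagged ones remaining will have all six channels. I'd therefore plan on roughly 250–300 complete measurements, and check that estimate after the second injection. The 810 proteoforms without cysteine carry no tag and would need a label-free comparison of unpooled samples. Your existing 155 remain usable, and the digest can supply protein-level ratios for many of the gaps, although it usually cannot distinguish proteoforms.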